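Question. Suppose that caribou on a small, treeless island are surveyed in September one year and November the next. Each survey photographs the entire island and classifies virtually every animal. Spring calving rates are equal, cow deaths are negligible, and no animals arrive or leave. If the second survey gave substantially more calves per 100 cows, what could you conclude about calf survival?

Model answer. The counts fall at different points in the season, which matters whenever timing determines who gets counted. A changed selection can then be mistaken for a changed population. In ordinary caribou surveys, ratios can rise during autumn despite calf deaths, possibly because cows with calves are slow to join visible groups. A later survey is therefore not automatically conservative.

That distortion requires animals to be missed, however. Here virtually all are classified, so a solitary mother enters the count just as a cow in a large group does. The ratios describe the whole herd and need no adjustment for visibility.

Divide each ratio by the spring calving rate and compare as usual. A larger share of calves survived in the second year, despite having two more months in which to die.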